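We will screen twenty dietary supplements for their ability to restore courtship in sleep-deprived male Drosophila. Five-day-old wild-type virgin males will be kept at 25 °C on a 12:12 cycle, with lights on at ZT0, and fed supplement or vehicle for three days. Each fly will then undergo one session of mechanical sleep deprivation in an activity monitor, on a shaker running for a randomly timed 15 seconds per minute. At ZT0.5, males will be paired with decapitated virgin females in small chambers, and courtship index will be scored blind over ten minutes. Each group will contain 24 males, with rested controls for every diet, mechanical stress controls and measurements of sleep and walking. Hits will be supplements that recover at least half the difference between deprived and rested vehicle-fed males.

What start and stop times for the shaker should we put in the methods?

Because a hit must recover half the gap between deprived and rested males, the shaker schedule has to make that gap large. Courtship index varies widely between flies. If its standard deviation were 25 points, a comparison between two groups of 24 would have a standard error of about seven. Half of a 15-point deficit would be lost in that noise, and twenty supplements would give chance plenty of opportunities to produce a hit.

The conventional schedule is the dark period, ZT12 to ZT24, and my concern is that it may be too mild. Males take a substantial part of their sleep during the day, so they would enter the night with their siesta intact. They would then be tested just after lights on, when circadian arousal is high, with a sexual stimulus that can itself override sleepiness. The monitors could therefore show convincing sleep loss while courtship remains nearly normal.

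A full 24 hours would remove the siesta, but it also doubles the shaking and raises the risk that poor courtship reflects exhaustion or injury. Your walking measurements and mechanical stress controls would help reveal that problem, although they could not rescue the screen from it. Starting at ZT8 is a reasonable compromise, since it removes the late siesta and ensures a long stretch of waking before the night begins.

Several other worries are already covered. Random timing limits habituation, decapitated females remove most variation in receptivity, and rested controls on every diet will expose supplements that simply stimulate courtship. The stop time is also largely settled by your design, because any appreciable pause before testing allows recovery sleep. Stopping at lights on leaves just the half hour needed for transfer.

I would write, “Males were shaken for a randomly timed 15 seconds per minute from ZT8 until ZT0 the following day, for a total of 16 hours, and courtship was assayed at ZT0.5.” I am confident about the stop time and only moderately sure that the duration will suffice. Before committing the supplements, run this schedule once on vehicle-fed males to confirm a deficit of roughly 30 points or more with walking preserved.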